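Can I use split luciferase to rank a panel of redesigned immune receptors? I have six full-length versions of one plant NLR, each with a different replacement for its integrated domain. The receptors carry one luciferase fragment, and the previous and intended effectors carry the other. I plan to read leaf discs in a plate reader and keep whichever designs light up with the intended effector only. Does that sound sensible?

Put a receptor with no integrated domain on your first plate, and choose winners by effector-triggered cell death with the helper NLR. Like co-IP, split luciferase cannot tell which part of a receptor brings an effector close. The previous effector may produce light through the unchanged regions without binding the replacement or provoking a response, so your rule could discard successful designs. Signal above background with the deletion reveals whether your scaffold does this, which is unknown for most NLRs. Keep designs activated only by the intended effector, even when both glow.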